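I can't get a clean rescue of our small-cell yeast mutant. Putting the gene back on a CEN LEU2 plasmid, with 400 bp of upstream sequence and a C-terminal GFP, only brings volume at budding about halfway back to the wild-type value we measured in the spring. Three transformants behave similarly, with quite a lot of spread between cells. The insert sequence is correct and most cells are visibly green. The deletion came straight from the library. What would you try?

First I'd remeasure wild type and mutant, both carrying empty LEU2 vector, alongside your rescue in the same medium lacking leucine. Budding size shifts with medium and culture history, so the spring value may be the wrong target and your rescue better than it looks.

If the gap remains, the spread makes plasmid loss and copy number variation my first suspects. Plot budding volume against GFP in your existing images. If brighter cells reach wild-type size, dosage is limiting, and 400 bp may also be too little promoter. If size plateaus short of wild type, suspect the tag or the strain.

You can address the construct problems together by integrating one untagged copy with the whole upstream intergenic region, or about 1 kb, and 300 bp of its own downstream sequence. To test the tag separately, add GFP to the native gene in wild type and see whether the cells shrink.

Should the untagged copy also fall short, the library strain may carry a second mutation or an extra chromosome. Confirm the deletion by PCR, then remake it in your own wild type, or backcross and check that small size segregates with the marker in a dozen tetrads. I'd start the fresh deletion now, since you'll want it for the paper anyway.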